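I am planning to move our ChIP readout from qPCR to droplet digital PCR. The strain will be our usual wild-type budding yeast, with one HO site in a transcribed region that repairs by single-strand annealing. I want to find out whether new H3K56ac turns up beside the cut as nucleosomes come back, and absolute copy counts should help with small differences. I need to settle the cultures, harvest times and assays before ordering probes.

Counting droplets will improve my precision, but it cannot recover acetyl groups removed in the living cell. At this break, sirtuin deacetylation stops H3K56ac from building up, so I would just get a very precise flat line while chromatin reassembled.

The cultures are what I must change. I will split the starter and run one half with 25 mM nicotinamide and one without. The rise is transient even with the inhibitor, so I need a pre-cut harvest and closely spaced ones from HO induction through repair.

I will order probes for 0.6 kb from the cut and for uncut SMC2. From dilution-corrected copy numbers, I will work out (H3K56ac IP/input)/(H3 IP/input) at each locus and divide by that flask's pre-cut value.

I also need cutting and repair assays for both flasks, since the drug could shift repair or H3 levels. If those match and only the treated break rises, that fits masking by deacetylation. Reassembly itself I will read from total H3 falling and recovering. I am budgeting probes for two full time courses.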